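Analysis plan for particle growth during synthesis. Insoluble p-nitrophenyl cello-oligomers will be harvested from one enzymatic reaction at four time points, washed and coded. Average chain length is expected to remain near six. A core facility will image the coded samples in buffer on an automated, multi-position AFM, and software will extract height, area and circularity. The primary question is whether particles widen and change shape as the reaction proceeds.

The usual first choice would be to mount the samples on graphite, as for native nanocrystals, and accept every object of the expected height. That filter would fail here. Graphite yields soft, circular, poorly tracked features almost as tall as the rigid sheets on mica, so the software would record unreliable outlines as valid shapes.

All time points will therefore be mounted on freshly cleaved mica. Each 1 cm² specimen will receive 60 µL at 4 mg/mL, dry for 16 hours, be rinsed with water, and be rehydrated in 50 mM sodium acetate, pH 5.0. Any reduction in loading will apply to the whole series. Dilute, never-dried mounting is unvalidated and will not be substituted.

Images will be acquired by low-force tapping. An object will enter the analysis only if it is isolated, agrees between trace and retrace, and keeps its outline when rescanned. Width and circularity will then be compared across harvest times.

Evidence on support effects is sparse, and mica may itself select or rearrange assemblies. Conclusions will accordingly concern mica-bound, dried and rehydrated particles.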